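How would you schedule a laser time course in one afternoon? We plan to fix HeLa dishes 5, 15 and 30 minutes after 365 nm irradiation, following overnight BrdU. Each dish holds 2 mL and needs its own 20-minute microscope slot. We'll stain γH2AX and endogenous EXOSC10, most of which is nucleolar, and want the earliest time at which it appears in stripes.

**Best answer:** Your endpoint is first detection, for a protein that begins heavily concentrated somewhere else. Against that glare a small new accumulation is easy to overlook, and there is probably little unbound protein to build it. Nucleolar EXOSC10 will therefore push you towards negative scores, and you might decide that it arrives late or never.

Build the afternoon around a release step. Exactly one hour before each irradiation, add 2 µL of 40 µM actinomycin D to that dish. The resulting 40 nM sends EXOSC10 into the nucleoplasm and makes stripes much easier to score. Dose the dishes at minutes 0, 20 and 40, then irradiate at minutes 60, 80 and 100, with the drug still present.

Don't try to shorten the wait with a stronger dose. You need selectivity for RNA polymerase I, because hitting polymerase II weakens recruitment. Keep the 30-minute dish as your reference, since stripes are known to be visible then, and remember that timing may differ in untreated cells. Score 20–30 cells per dish, and run the schedule on three separate days.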